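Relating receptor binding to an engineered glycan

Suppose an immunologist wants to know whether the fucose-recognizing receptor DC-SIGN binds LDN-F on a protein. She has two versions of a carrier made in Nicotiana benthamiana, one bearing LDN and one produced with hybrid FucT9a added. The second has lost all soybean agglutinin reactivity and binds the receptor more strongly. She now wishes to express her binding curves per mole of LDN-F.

That calculation requires knowing what the protein carries. Lost lectin reactivity cannot supply this, since GalNAc may be either masked or absent. In plants, hybrid FucT9a tends to yield modest LDN-F alongside substantial fucosylated terminal GlcNAc. Assuming full conversion would overstate the dose and overlook a second possible ligand.

She should first compare both versions on an anti-LDN-F blot. For proportions, she should release the glycans with PNGase A and acquire mass spectra before and after joint treatment with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase. The LDN control must lose its antennae completely. Both fucosylated products persist, with the one lacking GalNAc lying 203 Da below single LDN-F on the same core. Each peak divided by total glycan intensity after digestion estimates that product's share, which supports only an approximate dose.

Even a corrected dose cannot reveal which product binds DC-SIGN. A better reagent would be made with Schistosoma mansoni FucTD or FucTE, which should give mostly LDN-F without detectable fucosylated GlcNAc. That expectation rests on one carrier in one host, so she should analyze the new batch before repeating her curves.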